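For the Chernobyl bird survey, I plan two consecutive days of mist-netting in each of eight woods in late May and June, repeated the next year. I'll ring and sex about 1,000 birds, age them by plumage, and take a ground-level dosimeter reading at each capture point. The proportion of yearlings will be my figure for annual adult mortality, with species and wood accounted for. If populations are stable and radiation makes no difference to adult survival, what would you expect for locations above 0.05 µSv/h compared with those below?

In a stable population, recruits replace lost adults, so the yearling fraction approximates annual adult mortality. This holds even if the recruits hatched elsewhere, provided established breeders mostly stay put.

Nets sample behaviour as well as abundance, and inexperienced or wandering yearlings may be easier to catch. A 20% capture advantage would turn a true 40% into about 44%. However, that would occur at both radiation levels. A false ten-point contrast would require the yearlings' relative catchability to be roughly 50% greater at one level, and nothing here suggests that, given the same method and season and adjustment for species and wood.

Handling also teaches birds to avoid nets, which could reduce the catch of older birds in the second year. Two days of netting followed by a year's gap should leave little avoidance, and it would affect both levels alike.

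The expectation is therefore about the same yearling proportion above and below 0.05 µSv/h, and hence the same estimated mortality within sampling error. With an even split of 1,000 birds, the difference would have a standard error of roughly three percentage points, or more if radiation varies mainly between woods. Both absolute figures may run somewhat high.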